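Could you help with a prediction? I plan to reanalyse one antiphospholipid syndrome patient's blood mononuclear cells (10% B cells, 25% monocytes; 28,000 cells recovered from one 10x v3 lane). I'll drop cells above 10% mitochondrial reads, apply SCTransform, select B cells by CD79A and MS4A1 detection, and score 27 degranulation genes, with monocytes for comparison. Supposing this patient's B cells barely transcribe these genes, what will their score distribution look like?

Recovering 28,000 cells from one standard v3 lane implies heavy loading. At roughly 0.8% per thousand recovered cells, about a fifth of barcodes will be multiplets. Any given B cell then has roughly a 35 to 40% chance of sharing its droplet, and with monocytes making up a quarter of the cells, about one in ten B-containing barcodes will also contain a monocyte.

The planned steps retain these doublets. They have normal mitochondrial fractions and express CD79A and MS4A1, and SCTransform cannot separate their transcripts. Because monocytes usually contribute more RNA, the mixed profiles will look substantially myeloid. Ambient RNA could also add degranulation transcripts, but should mostly lift the baseline slightly.

Assuming monocytes express these genes well, the distribution should show a large low-scoring peak plus a shoulder or second mode, holding roughly 10% of selected cells and approaching the monocyte scores. This would appear even though the B cells themselves barely transcribe the genes. High scorers should have more UMIs and coexpress LYZ, CD14 or FCN1. Removing doublets with scDblFinder, then checking lineage markers outside the scored set, should largely eliminate the high group.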